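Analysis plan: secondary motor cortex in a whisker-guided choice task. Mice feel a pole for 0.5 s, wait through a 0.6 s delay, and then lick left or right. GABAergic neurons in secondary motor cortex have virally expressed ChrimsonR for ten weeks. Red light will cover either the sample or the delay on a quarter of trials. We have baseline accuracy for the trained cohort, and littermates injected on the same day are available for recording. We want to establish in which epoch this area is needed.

The conventional design pulses at 40 Hz and assigns any deficit to the illuminated epoch. However, cortex can stay suppressed far longer than opsin and GABA-A decay times predict, so an apparent sample deficit could arise during the delay. We will therefore set the rate from recordings before testing behavior.

In awake littermates, we will make optrode recordings starting at 10 Hz (2 ms, 635 nm, 2 mW at the patch cable tip), then at 5, 20 and 40 Hz. Each setting will have about 20 repeats of a 4 s baseline, an epoch-length train and several seconds of recovery. The starting value rests on limited evidence, so these recordings will decide.

For suppressed units, we will report 1 − (train firing rate / baseline rate), spiking between pulses, rebound and recovery time. We will adopt the lowest rate giving nearly complete suppression, provided recovery occupies little of the next epoch. If none qualifies, we will vary power and pulse width.

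We will then compare accuracy between light and no-light trials for each epoch. Interleaved intertrial illumination should leave choices unchanged, but will not count as proof against spillover.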